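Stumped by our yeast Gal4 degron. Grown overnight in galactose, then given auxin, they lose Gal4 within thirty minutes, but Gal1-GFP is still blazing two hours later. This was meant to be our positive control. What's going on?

Your degron is probably fine, and you're seeing Gal1-GFP made overnight. Both Gal1 and GFP are stable, so once transcription stops, the signal falls mainly by dilution. Two hours in galactose is about one doubling at most, leaving at least half of a very bright signal.

For a positive control, deplete first and induce second. Grow overnight in 2% raffinose, dilute to early log phase, and give your usual auxin dose or vehicle for 30 to 60 minutes. Then add 2% galactose, keeping the auxin present, and read GFP after two to three hours. Vehicle cells should light up while depleted cells stay near the raffinose baseline. Flow cytometry will show any subpopulation that escapes.

To confirm shutoff in your current setup, measure GAL1 mRNA by RT-qPCR at 0, 30 and 60 minutes after auxin. It turns over quickly and should drop steeply once Gal4 is gone. A parallel culture given 2% glucose shows what full repression looks like, and its GFP should stay bright too.

If the mRNA falls with glucose but stays high with auxin, a small pool of Gal4 may be surviving below your detection limit, so try more auxin or stronger TIR1 expression. If you need to watch shutoff live, use a destabilized GFP driven by the GAL1 promoter.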